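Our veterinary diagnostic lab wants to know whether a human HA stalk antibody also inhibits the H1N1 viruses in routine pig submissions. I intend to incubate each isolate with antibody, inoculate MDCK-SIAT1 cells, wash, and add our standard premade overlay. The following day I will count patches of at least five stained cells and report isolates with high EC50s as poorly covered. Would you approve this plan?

You could report susceptible isolates as poorly covered, with EC50s perhaps ten times too high. Patches form through spread, which stalk antibody can restrain only while it remains on the cells. Supplement your premade overlay with each test concentration and leave it on overnight. That matters more than the initial incubation with virus, which may prove unnecessary. For swine isolates this is an extrapolation, so compare early-only, overlay-only and uninterrupted exposure in triplicate, and drop the initial incubation only if the last two give equivalent EC50s.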